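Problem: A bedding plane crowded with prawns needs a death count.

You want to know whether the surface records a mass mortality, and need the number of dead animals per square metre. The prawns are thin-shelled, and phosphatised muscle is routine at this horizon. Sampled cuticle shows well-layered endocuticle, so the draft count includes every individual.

Likely fault: The count may include shed shells. Prawn moults can stay laminated down to the delicate innermost layers, so this lobster-derived test cannot identify even probable deaths.

Remedy: Rescore whole bodies. Count those containing muscle as carcasses. Exclude as moults the well-exposed ones in which visible light, ultraviolet and spot spectra reveal no muscle, especially if the carapace alone was lost despite quiet, rapid burial. List the remainder as indeterminate. Divide carcasses by surveyed area for a minimum density, and add the indeterminate specimens for an upper bound, before arguing for mass mortality.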